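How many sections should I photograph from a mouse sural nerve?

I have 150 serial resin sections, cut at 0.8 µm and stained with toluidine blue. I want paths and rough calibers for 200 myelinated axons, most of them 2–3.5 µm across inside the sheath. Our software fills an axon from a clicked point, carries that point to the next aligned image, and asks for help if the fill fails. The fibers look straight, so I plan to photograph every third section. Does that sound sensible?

Best answer: Photograph all 150. With interiors below about 4 µm, failures per step rise faster than the number of steps falls. Expect roughly a third more corrections in total from using every second section, and nearly half again as many from using every third.

Straight-looking fibers offer little protection. A small interior covers few pixels, so slight wandering, shape change or misalignment can put the seed outside it. Comparing tilt-induced drift with axon radius misses these effects.

Keep the images in grayscale, with roughly ten pixels across an axon. Propagate through every section, drawing circles by hand where interiors are too small to fill. Then check for path jumps, abrupt area changes and traces following pale gaps between sheaths.

The size of the penalty rests on limited evidence, so check it if microscope time is scarce. Trace the same representative axons over one short stretch at 0.8, 1.6 and 2.4 µm. Compare total stops over that length, and budget the job as axons × images × stops per axon per image at your chosen spacing.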